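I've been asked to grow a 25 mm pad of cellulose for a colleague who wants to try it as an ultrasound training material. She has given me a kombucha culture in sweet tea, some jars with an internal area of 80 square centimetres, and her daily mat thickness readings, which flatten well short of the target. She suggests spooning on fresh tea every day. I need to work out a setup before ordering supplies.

A thickness reading describes one solid pad only if new cellulose stays joined to the old. Growth happens at the air surface, so if my tea pushes an increasingly heavy mat under, a separate mat will start overhead. Even a millimetre a day can do that.

I therefore need the first mat held still. I'll mount woven stainless mesh flat and firm, exactly at the starting tea level. The cellulose has to enter the holes, so I'll order a 1 mm aperture. Fine 0.2 mm gauze tempts me for easy peeling, but it wouldn't attach, and 2 mm would keep more of my harvest.

With the mat established, I'll give 0.1 × 80 = 8 mL daily, measure it and leave the mesh alone. Any liquid gap sends me to check the anchoring before I reduce the tea.

These working values come from one strain in Hestrin-Schramm medium, and kombucha may differ. I'll bracket both aperture and feed, keep an equally fed jar without mesh, and score attachment, residue on the wire and slippage in a vertical cut.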